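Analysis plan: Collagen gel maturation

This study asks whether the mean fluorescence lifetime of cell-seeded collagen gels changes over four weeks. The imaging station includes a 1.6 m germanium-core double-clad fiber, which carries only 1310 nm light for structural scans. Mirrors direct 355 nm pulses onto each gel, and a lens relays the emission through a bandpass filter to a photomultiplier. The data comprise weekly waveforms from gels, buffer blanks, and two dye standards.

Lifetimes will be calculated from the complete fluorescence waveform. An early portion would need excluding if ultraviolet excitation and returning emission shared the doped fiber, because its launch end would emit a burst one round trip ahead of the sample. On this station, the fiber carries only infrared light and lies outside the fluorescence path. That burst cannot occur, and the standard analysis applies.

1. We will subtract the mean pre-pulse baseline from each record and reject saturated records.
2. We will inspect the buffer blanks for ordinary background from the dish and optics.
3. We will compute the centroid ΣtI(t)/ΣI(t) of the corrected signal I(t), covering the full rise and five to seven lifetimes.
4. For each session, we will define the instrument delay as the first dye's centroid minus its known lifetime. Subtracting this delay from each gel's centroid will give its intensity-weighted mean lifetime.
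5. We will verify the calibration against the second dye.

Readings will be averaged within each gel and week. We will report changes from the first week with confidence intervals, treating each gel as one independent unit.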